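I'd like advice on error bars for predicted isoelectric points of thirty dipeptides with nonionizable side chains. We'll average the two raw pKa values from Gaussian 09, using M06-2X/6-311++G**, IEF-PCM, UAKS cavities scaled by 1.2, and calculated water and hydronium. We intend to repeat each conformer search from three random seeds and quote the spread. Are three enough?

All your repeats share one way of separating solute from solvent, so their spread can't reveal an error made there. A continuum boundary cuts through the fringe of the electron density, excluding different amounts for different charge states. Imperfect treatment of the excluded charge can push every repeat the same way.

For free amino acids, your settings can inflate pKa by roughly two units, probably in part through this effect. Dipeptides form zwitterions and anions too, so I suspect the same, although it needs checking. Averaging two high values would give a high isoelectric point with a misleadingly tight error bar.

Before adding seeds, measure the bias on several known dipeptides, such as glycylglycine and alanylglycine. Compare your method with explicitly charge-compensated D-PCM, which reduces unfitted amino acid errors by some 0.5–1 unit, an advantage that requires the compensation. Keep the basis, and use `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` for the peptides, water and hydronium alike. Inspect signed errors separately for carboxyl and amino groups, adopt the more accurate model, and base your error bars on its disagreement with experiment.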